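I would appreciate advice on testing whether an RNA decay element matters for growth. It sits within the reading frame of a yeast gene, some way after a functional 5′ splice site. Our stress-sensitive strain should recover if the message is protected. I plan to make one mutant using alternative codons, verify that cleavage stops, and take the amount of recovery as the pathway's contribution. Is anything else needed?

The usual single synonymous mutant can understate the contribution, because cleavage assays miss newly created processing signals. Budding yeast BDF2 shows this: recoding its hairpin leaves no detectable Rnt1p product, yet generates a 3′ splice site that cells use, and rescue of cells lacking BDF1 in 0.6 M NaCl falls below that of a four-codon deletion. How far this extends to other genes is uncertain. Make a small in-frame deletion of your element alongside the recoding, and test both at a stress giving clear but unsaturated recovery. Make that comparison before calling the pathway minor.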